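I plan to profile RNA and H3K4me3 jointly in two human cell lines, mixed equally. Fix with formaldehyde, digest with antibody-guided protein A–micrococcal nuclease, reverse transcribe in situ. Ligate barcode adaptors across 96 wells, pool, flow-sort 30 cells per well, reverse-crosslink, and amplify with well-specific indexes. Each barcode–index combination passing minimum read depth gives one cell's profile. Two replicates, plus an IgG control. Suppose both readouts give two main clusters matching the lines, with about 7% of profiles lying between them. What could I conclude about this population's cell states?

Let's ask what one profile physically is. It is every read sharing a barcode and a well index, so two cells with the same barcode in the same sorted well become one profile, in both RNA and H3K4me3.

Now suppose there are no intermediate cells at all. We draw 30 cells per well from 96 barcodes. The chance that a given cell has its barcode to itself is (95/96)^29, about 74%, giving about 22.1 true singlets per well. The number of distinct barcodes is 96 × [1 − (95/96)^30], about 25.9. So roughly 3.7 profiles per well, or 14%, contain more than one cell. With the lines mixed equally, about half of those combine both lines. That puts about 7% of profiles between the clusters, just what we have supposed.

Would our checks expose this? Both readouts agree because they share the same merged cells. Replicates repeat the same collision rate, IgG only measures nonspecific cutting, and a minimum read depth favours doublets. Sorting single events doesn't help, since the colliding cells arrive separately.

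We can therefore conclude that the assay resolves the two lines, but the in-between profiles give no evidence of an intermediate state. They are most likely barcode collisions, with another roughly 7% hidden inside the clusters as same-line doublets. We should check them for genetic variants from both lines and higher read counts, and remove doublets before interpreting states. Sorting five cells per well should cut the in-between fraction to about 1%, whereas a real state would persist.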